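A bottle of oxygenated lake water can make more methane after you add BES, an inhibitor of methane-producing microbes. Photosynthetic bacteria are possibly responsible. Subtract treated from untreated, and you underestimate the microbes you meant to count. An inhibitor that stimulates a second source can hide its own success.

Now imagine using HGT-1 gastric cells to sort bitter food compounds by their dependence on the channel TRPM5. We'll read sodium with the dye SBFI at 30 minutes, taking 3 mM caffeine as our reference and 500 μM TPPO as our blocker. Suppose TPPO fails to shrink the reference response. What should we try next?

Again we're measuring by subtraction, which fails whenever the drug adds signal of its own. For methane read sodium, and for BES read TPPO. At this dose TPPO alone roughly matches caffeine, and together they give about twice the response. Other channels are suspected, though that's unproven. We would label caffeine independent of TRPM5, when knocking the channel down removes most of its effect.

Another drug, then? Nicotine lowers the baseline, and 9-phenanthrol, used for the related TRPM4, overlaps the dye's spectrum. So sort the compounds by knockdown. Silence each channel separately, include mock and non-targeting controls, and confirm by qPCR. A 40–70% transcript reduction can suffice. Measure each compound against vehicle within each group, and look for responses that reproducibly shrink.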